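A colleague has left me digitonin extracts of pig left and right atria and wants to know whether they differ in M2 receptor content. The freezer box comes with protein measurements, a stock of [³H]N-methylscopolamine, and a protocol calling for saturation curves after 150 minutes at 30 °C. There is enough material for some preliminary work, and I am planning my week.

What catches my eye is that these are detergent-solubilized M2 receptors, possibly still oligomeric. The Sf9 version in digitonin overshoots at about 20 minutes, stabilizes over 9 to 21 hours, and calls for a 15-hour incubation. Its sites apparently lose affinity slowly, without any sign in the dissociation curve. If mine do likewise, 150 minutes could inflate my estimates.

I cannot simply borrow those timings for heart tissue. For both extracts, I will track specific binding below, around, and above Kd, with closely spaced points for an hour and later ones at 3, 6, 9, 15, 21, and 30 hours. A drop that stops at a nonzero level points to redistribution, and one that continues points to inactivation. I could see both, as I should expect atrial material to lose about a fifth of its binding over 30 hours at this temperature. Warming to 37 °C would worsen that.

I will pick a time when all concentrations have leveled off and cross-check against separate saturation curves. If the decline is ambiguous, I will see whether a late saturating dose restores binding.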